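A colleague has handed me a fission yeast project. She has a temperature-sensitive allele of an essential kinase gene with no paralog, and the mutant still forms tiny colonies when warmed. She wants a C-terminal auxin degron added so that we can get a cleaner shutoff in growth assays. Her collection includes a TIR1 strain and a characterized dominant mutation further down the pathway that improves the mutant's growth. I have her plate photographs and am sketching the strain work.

A hasty haploid transformation could give me empty plates that I would blame on technique, or suppressed survivors that I would mistake for the intended strain. A tag alone can finish off a weakened protein. In W303 budding yeast, dbf2-2 dbf20Δ cannot tolerate either one or three C-terminal miniAID repeats, even uninduced, so trimming the tag is no safeguard. The remedy there is to introduce dominant CDC14-TAB6-1 beforehand, which sustains the three-repeat strain while leaving it unable to proliferate on galactose plus auxin.

Whether our allele behaves similarly is unknown. I will tag it in a diploid heterozygous for her downstream suppressor, verify that the temperature-sensitive mutation remains, and dissect tetrads at permissive temperature. If tagged spores live only with the suppressor, it must go in first.

Then I will check that inducing degradation still prevents growth, because a suppressor that hides our readout is useless. I will freeze independent clones, time depletion by western blot, and keep the suppressor in all matched controls.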